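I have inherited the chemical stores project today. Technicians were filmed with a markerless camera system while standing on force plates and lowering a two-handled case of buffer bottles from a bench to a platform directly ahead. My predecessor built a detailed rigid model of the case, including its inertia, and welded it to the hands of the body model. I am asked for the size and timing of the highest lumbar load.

What holds the case up as it lands? In reality the platform takes over gradually, but the weld leaves everything on the hands. The bench poses the same problem at pickup. So all that detail does little better than giving each hand half the load. My peaks could be up to about a quarter too large and sit too close to either transfer.

I'll mark pickup and placement from case height, remembering that movement doesn't prove full support. Then I'll quarter that interval and keep the first and last quarters' peaks as separate, provisional values.

Next I'll plot the vertical pelvis residual, the force the solver invents for balance. I want its maximum and root-mean-square under 5% of their net external force counterparts. The maximum matters most, as a short spike vanishes in an average.

The final answer needs six-axis handle cells recorded alongside the plates. I'll track the case, transform forces, moments and application points into laboratory coordinates, apply them throughout and delete the welded mass. Labs disagree about this error, so I'll compare both versions here.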